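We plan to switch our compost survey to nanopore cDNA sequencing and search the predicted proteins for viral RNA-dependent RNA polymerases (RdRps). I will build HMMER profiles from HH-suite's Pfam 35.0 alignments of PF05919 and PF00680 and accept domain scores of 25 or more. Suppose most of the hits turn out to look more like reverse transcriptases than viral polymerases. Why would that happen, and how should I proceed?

On uncharacterized proteins, that search does return mostly reverse transcriptase (RT)-like hits, which can swell a candidate list about tenfold. The probable reason is that both alignments include RT-like sequences, though RTs might also pass simply as abundant relatives of RdRps.

Build a tree from each alignment, locate its RdRp and RT groups through named members, and make a profile from each group. Score every hit against both. This filter has seen use, although its loss of real RdRps is uncounted. Keep as candidates only proteins that score higher against RdRp.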